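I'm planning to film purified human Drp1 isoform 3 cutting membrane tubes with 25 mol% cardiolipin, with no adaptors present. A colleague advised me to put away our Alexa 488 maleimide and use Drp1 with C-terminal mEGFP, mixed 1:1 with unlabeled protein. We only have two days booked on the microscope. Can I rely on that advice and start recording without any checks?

No. The advice is sound, but results differ between labs, so your batch needs checking. In your system, Alexa 488 maleimide on native cysteines virtually eliminates lipid-stimulated GTPase activity, and GFP at either end also weakens Drp1.

Spin out aggregates and test the fusion by itself, since unlabeled protein could conceal defects. Measure GTP hydrolysis with and without cardiolipin liposomes, alongside wild type, and look for binding on washed tubes. If either test fails, screen N-terminal mEGFP or BODIPY-FL iodoacetamide likewise. If your fusion binds and lipid stimulates it, mix it 1:1 and record.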